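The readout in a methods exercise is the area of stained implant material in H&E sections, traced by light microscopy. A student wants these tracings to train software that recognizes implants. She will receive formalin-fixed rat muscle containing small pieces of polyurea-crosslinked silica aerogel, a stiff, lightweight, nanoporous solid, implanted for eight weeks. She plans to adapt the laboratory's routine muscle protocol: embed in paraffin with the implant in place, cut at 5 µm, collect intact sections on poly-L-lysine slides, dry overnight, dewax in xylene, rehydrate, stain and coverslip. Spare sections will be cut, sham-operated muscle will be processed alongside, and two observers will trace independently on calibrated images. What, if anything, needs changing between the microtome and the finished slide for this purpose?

A stiff solid in soft muscle could shatter at the blade, but the plan collects intact sections and allows spares, so the main question is whether implant present in the ribbon reaches the coverslip.

Chemical loss seems unlikely, since neither silica nor a crosslinked polyurea network should dissolve in xylene, alcohols or brief staining baths. Staining may be pale, but retained material should offer an edge and texture that the observers can assess.

Physical attachment is less secure. Muscle flattens against the slide and presents abundant charged protein to the poly-L-lysine. A stiff aerogel slice conforms poorly, and its surface is largely pore space, leaving little solid in contact with the glass. Its pores are also far too small for cells to enter, so eight weeks of implantation should produce a surrounding capsule with little anchoring ingrowth. Wax holds the slice in place during collection and drying, but xylene removes that support. The implant could then lift away, whole or in fragments, during dewaxing or later rinses, leaving well-preserved muscle around a hole.

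The existing safeguards would not resolve this. Sham muscle has no implant to lose, spare sections face the same baths, and two observers can agree closely on an incomplete remnant. Tracing the cavity would not substitute for stained material, and could teach the software to recognize empty spaces as implants. The extent of loss is unmeasured, but it would directly corrupt the training labels.

I would change the mounting step, using tape transfer onto slides with a cured, solvent-resistant adhesive so that the aerogel is bonded before the wax is removed. Before processing the full series, photograph a few sections while still in wax and again after coverslipping, and begin tracing only once those pairs show that the implant is retained and distinguishable from the adhesive background.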